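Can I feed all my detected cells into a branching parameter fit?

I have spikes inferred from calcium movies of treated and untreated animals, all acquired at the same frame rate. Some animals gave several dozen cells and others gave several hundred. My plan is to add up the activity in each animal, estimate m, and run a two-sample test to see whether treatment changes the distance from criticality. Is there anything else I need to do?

Yes, first find out whether m depends on how many cells you include. The standard estimator, multistep regression, is protected against randomly missed spikes. That protection can fail when you watch the same subset of cells and lump their spikes into slow frames. Estimates then run low, badly so under about 100 cells, and a difference in yield can pass for a treatment effect.

For each stationary recording, draw many random sets of cells at several sizes. Sum each set into A(t), get the slopes r_k of A(t+k) against A(t), and fit r_k = b·m^k over the same lags, covering several decay times. Plot m against set size.

If every curve is flat, your plan is fine. Otherwise, choose one size on the plateau without looking at treatment labels, tentatively 125 or more. Leave out animals that fall short and report how many each group loses. Avoid matching at a few dozen, where the bias differs with the true m.

Test the per-animal averages over draws, which are probably lower bounds. This precaution has not been validated, so see whether your conclusion holds at other sizes, including one that readmits the omitted animals.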